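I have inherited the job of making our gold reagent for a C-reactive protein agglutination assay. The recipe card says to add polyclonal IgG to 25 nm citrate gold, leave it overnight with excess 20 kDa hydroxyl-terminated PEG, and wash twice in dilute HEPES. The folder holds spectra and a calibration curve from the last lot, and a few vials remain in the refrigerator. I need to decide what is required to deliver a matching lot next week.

The overnight PEG step makes me pause. When the polymer is PEG-thiol, a long soak in excess followed by washing can leave adsorbed antibody undetectable, probably because sulfur takes over the gold surface. Loading the protein first and sparsely is no assurance. In that case I would attach it through a sulfur-ended PEG linker and expect to keep around half. Findings on that loss are inconsistent, so I would also check linked against unlinked material on a gel.

But our PEG ends in hydroxyl groups, and the wash is just HEPES. Nothing on the card supplies a competing thiol. The polymer is an ordinary stabilizer, so I have no reason to add a linker. I will keep the adsorption recipe.

First, I will desalt the IgG, measure its concentration, and record a spectrum of the new gold to confirm that it is well dispersed.

Second, I will confirm the card's pH and antibody dose on small aliquots, using a salt challenge to see that the coated particles stay red.

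Third, I will coat the full volume under those conditions, add the same PEG, and leave it overnight as written.

Fourth, I will spin and wash twice, gently enough that the pellet redisperses. Free IgG needs to go because it would compete for the analyte.

Fifth, I will take another spectrum, look for broadening that signals aggregation, and dilute to the old lot's absorbance. For the record, particle molarity is the 450 nm reading in a 1 cm cuvette divided by 1.1 × 10⁹.

Finally, I will run blanks and C-reactive protein calibrators with the old and new lots together. If the blanks stay dispersed and the curves agree within our normal tolerance, I will release the lot.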